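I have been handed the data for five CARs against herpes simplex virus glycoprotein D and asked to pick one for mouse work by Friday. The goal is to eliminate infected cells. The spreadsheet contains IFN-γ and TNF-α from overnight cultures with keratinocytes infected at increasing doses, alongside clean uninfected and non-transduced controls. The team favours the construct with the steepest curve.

Ranking by slope assumes that the cytokines reflect encounters with keratinocytes. However, glycoprotein D is in the viral envelope, and the higher doses will have released more virions. I could end up selecting the receptor most easily triggered by free particles. Neither control would reveal that.

I don't know whether any of these five responds that way, so I will ask for a plate without keratinocytes. Each construct gets 50,000 T cells per well and purified virions at zero and 0.5–8 infectious units per cell, with cytokines read at 24 hours. Irrelevant-CAR and non-transduced cells provide the negatives, and anti-CD3/CD28 provides the positive. Any CAR that responds specifically has an ambiguous coculture curve. I cannot repair its score by subtraction, because the two stimuli need not be additive.

The choice should rest on lysis of infected keratinocytes above the control T cells, measured when unpermeabilised staining shows surface glycoprotein D. Lower virus yield would not be enough, since cytokines can reduce it without killing. On Friday I will explain that the nomination needs those lysis data.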